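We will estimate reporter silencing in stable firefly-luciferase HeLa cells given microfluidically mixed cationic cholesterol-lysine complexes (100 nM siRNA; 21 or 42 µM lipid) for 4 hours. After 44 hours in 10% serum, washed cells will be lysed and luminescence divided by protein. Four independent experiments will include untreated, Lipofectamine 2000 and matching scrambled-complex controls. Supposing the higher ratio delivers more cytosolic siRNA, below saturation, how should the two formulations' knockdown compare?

If this comparison misled me despite good controls, where would the fault lie? My first suspect is lipid toxicity, since 42 µM cationic lipid could depress luciferase and resemble silencing. Dividing by protein corrects for cell loss, though not for reduced expression in survivors. However, scrambled complexes at the same lipid dose would reveal that reduction, and normalising to them largely removes it. A four-hour exposure followed by 44 hours of recovery also limits it.

What those controls cannot see is damage specific to the active complexes, through either the siRNA sequence or different particle properties. That would have to be large enough to rival the real difference in silencing. Duplexes of the same length and charge should form nearly identical particles, and luciferase is dispensable to HeLa cells. Off-target effects are possible at 100 nM, but are probably small beside direct cleavage of the reporter transcript, so I doubt they would change the ranking.

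Given more cytosolic siRNA and unsaturated silencing machinery, I expect the 42 µM formulation to give greater knockdown, meaning lower luminescence per unit protein, than the 21 µM formulation. I would express each against its own scrambled control, and would not expect twice the lipid necessarily to double the knockdown.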